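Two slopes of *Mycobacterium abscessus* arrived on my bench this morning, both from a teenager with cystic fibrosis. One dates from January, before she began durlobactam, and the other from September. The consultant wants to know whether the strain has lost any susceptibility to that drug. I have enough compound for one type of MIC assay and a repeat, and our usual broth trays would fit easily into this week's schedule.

I will spend the compound on agar dilution. Matching broth results would tell me little, because laboratory strains lacking PonA1 look nearly unchanged in liquid despite an agar MIC over sixteen times higher. January, September and the type strain will go together onto 7H10 wells spanning 1 to 128 mg/L in doublings, plus drug-free controls, as 15 µL spots at OD600 0.05. I will read on day five. If September's MIC is at least four times January's in both independent runs, I will report reduced susceptibility, noting that this cutoff is not a clinical breakpoint.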